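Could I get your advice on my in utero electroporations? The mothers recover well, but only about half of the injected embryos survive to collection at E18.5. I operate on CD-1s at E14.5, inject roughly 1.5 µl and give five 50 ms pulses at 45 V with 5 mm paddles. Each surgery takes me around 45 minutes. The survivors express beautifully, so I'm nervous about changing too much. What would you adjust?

I'd lower the voltage first, since 45 V is on the high side for E14.5 and strong expression gives you room to spare.

- Try 35 to 38 V with the same pulses, one second apart. Keep the paddles wet and away from the placenta and heart.
- Reduce the injection to 0.5 to 1 µl through a fine beveled tip, because overfilling damages the ventricle.
- Aim for under 30 minutes, even if that means fewer embryos. Keep the horns moist with warm saline and skip the embryos nearest the cervix.

Compare old and new voltages between horns, leaving some embryos untouched and others injected only. Deaths among untouched embryos implicate handling or anesthesia, while losses after injection alone implicate volume or needle damage. If expression drops, try 40 V.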